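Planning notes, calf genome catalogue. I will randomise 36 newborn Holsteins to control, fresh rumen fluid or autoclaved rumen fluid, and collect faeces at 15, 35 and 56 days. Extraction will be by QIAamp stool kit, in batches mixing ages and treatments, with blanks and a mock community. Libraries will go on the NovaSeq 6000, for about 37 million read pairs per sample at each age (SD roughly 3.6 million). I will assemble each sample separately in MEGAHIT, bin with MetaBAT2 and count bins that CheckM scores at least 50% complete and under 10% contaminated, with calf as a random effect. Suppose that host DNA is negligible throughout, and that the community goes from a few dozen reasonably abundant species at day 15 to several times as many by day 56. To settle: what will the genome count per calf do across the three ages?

The obvious expectation is that the count rises with age. Each sufficiently abundant species can yield roughly one bin, and there are several times as many such species at day 56 as at day 15.

Read depth could undo that reading, because deeper libraries bring rarer organisms above the coverage needed for assembly. For it to create an age trend, though, older calves would have to receive systematically more usable sequence. They do not. All ages average about 37 million pairs, and host DNA takes no meaningful share. The SD is only about 10% of the mean, which will move a few borderline genomes in or out of individual samples, adding scatter with no direction. Mixed extraction batches also keep processing differences from lining up with age.

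The reverse question is whether a fixed depth is enough once the reads are shared among more species. Assuming 150-base paired reads, each sample gives roughly 11 Gb. A 3 Mb genome needs about 30 Mb for tenfold coverage, so organisms making up roughly 0.3% or more of the DNA should be within reach. With 150 species, the average share is about 0.7%, or roughly 25-fold coverage. Uneven abundances will leave some below the limit, and closely related strains will fragment some assemblies, so the count may grow less than richness does. There is still ample room for it to grow, particularly with a completeness threshold of 50%.

The obvious reading holds. Genome count per calf should rise clearly, from a few tens at day 15, probably through an intermediate value at day 35, to its highest at day 56, plausibly double the starting count or more. That rise will reflect the diversifying gut community.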